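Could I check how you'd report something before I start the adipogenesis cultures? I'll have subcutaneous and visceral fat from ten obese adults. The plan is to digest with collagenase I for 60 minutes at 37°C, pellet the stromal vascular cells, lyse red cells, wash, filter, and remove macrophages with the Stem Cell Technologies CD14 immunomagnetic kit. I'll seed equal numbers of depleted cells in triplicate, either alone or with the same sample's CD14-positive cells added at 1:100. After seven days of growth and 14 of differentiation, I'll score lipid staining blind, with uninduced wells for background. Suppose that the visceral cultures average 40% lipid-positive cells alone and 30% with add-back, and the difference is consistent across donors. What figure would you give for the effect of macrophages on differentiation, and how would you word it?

I first wonder how depleted the comparison cultures really are. If CD14-positive cells start at roughly 10% and the beads remove 90 to 95%, about 0.5 to 1% remain, which is similar to the add-back. Both arms share that residue, so it cannot create the difference. It need not cancel in size, though, because a saturating response would make the added cells look less potent. Enough carryover to swamp the comparison seems unlikely given a consistent ten-point drop, but I would check CD14 by flow cytometry and call the baseline depleted, without implying that it is macrophage-free.

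Next I ask whether the added cells simply enlarge the denominator. At 1:100, they would take 40% to about 39.6%. To reach 30%, they would have to make up a quarter of the final culture, which is implausible when macrophages divide little and the stromal cells have a week to expand. Any lipid that they take up would work slightly against the observed drop. Donor, digestion and passage through the separation are matched for the stromal cells in both arms.

I would therefore report a fall of 10 percentage points, or 25% in relative terms, with a confidence interval from the ten paired donor differences. Assuming that these are background-corrected values, I would write: "Adding autologous CD14-positive cells at 1:100 to CD14-depleted visceral stromal vascular cultures reduced lipid-positive cells from 40% to 30%, a 25% relative reduction." That supports inhibition by the macrophage-enriched fraction at this dose, without estimating the effect of the whole macrophage population in tissue.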